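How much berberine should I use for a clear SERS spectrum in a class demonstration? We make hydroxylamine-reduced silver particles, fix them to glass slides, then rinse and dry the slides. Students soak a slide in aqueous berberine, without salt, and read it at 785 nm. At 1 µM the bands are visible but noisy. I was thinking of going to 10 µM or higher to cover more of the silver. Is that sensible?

Yes. More berberine can weaken the signal when it alone aggregates a free silver colloid, where the response peaks near 1 µM because the dose determines which clusters form. Your particles are already fixed to glass, so their arrangement is set before the berberine arrives. The ordinary reasoning about coverage therefore applies, and the signal should rise and then level off as the surface fills. Soak slides at 10 µM, keep the soaking time and acquisition settings constant, and go higher if the bands are still growing usefully.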